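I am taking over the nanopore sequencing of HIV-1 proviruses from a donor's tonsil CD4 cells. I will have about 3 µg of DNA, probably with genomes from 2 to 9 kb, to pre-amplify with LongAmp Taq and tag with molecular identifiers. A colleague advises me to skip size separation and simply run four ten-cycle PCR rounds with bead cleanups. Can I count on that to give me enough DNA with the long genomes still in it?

Yes, I can. This schedule yields enough for nanopore sequencing and keeps bands from 700 bp to 10 kb, so separating sizes would only cost me template. Its established advantage is yield. The long products may owe their survival to the long extensions and cleanups rather than the splitting, so I should keep the whole recipe.

I will amplify the unfractionated, tagged DNA in four ten-cycle rounds, extending for ten minutes at 65°C, cleaning with 1.0× beads, and carrying 10 µl of each 30 µl eluate into fresh mix.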